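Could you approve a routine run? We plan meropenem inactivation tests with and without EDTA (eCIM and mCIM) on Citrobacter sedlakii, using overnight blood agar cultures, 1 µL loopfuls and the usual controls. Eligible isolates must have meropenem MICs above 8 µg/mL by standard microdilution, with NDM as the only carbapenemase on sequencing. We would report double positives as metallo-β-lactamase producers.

A second, serine carbapenemase could mask the EDTA response, but your sequencing criterion excludes that.

I did consider the heavy live inoculum, which can exaggerate weak hydrolysis and let cell suppression imitate enzyme inhibition. That possibly explains why susceptible C. sedlakii with only the chromosomal serine enzyme SED-1 can test double positive. For the call to be false, though, the isolate must lack a metallo-enzyme. Yours will carry NDM and be resistant at ordinary cell density.

With resistance and genotype in agreement, the standard interpretation holds, so run it as planned. When the mCIM is positive and EDTA adds at least 5 mm to the zone, report a metallo-β-lactamase.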